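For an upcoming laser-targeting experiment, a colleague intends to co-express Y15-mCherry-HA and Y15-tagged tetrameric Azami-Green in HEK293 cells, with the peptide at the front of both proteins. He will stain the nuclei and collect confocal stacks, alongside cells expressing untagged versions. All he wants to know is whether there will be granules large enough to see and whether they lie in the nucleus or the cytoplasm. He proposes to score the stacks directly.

A granule appears in a confocal stack when enough fluorescent protein gathers in one place to stand out from its surroundings. With Y15, that depends on the cargo's oligomerization. A tagged tetramer makes strong puncta and can recruit a tagged monomer, while the monomer alone can cluster and still look uniform.

That becomes a problem when someone takes uniform fluorescence to mean that nothing has assembled. Answering that question requires anisotropy alongside the images. This colleague, however, is asking only whether visible granules form and where. Clusters too small to resolve cannot alter either answer, so polarization measurements would add nothing to his decision.

His constructs already carry the tag in a suitable position, and the scaffold and untagged comparison are included. He should keep acquisition settings constant, cover the full depth of each cell, and locate each granule against the nuclear stain in individual slices. Cells without spots should be recorded as having no visible granules.

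The plan is sound, and he should proceed with imaging alone.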